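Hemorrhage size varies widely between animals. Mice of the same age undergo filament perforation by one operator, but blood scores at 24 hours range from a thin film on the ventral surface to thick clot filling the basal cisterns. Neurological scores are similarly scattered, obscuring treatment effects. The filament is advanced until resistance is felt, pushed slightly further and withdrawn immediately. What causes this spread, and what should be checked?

The likeliest cause is variation in the puncture itself. Resistance is an unreliable guide and may come from the carotid's bend just inside the skull, short of the bifurcation. The final push may graze the wall, perforate cleanly or tear it at different sites. Monitor ICP and withdraw as soon as it rises sharply, typically from about 5 to over 40 mmHg. Mark the filament to track depth, and keep its size (usually 5-0 or 6-0), tip and entry angle constant, using a fresh one each time.

Next comes blood pressure at perforation, which drives bleeding and varies with anesthetic depth. Standardize the dose and time to puncture, hold temperature at 37°C and keep ventilation consistent. Handle the common carotid identically too, because temporary occlusion reduces bleeding. Anatomy and clotting contribute the remainder, so match sex, substrain and weight.

To separate these, record ICP, depth and ideally arterial pressure in the next ten mice, then photograph the brain bases and grade them blind. Absent or small ICP peaks suggest incomplete perforation, and bleeds that track arterial pressure point to anesthesia. Look for punctures from the carotid canal onward. Differing sites may reflect anatomy as well as filament handling, and their effect on bleed size is unknown. Without ICP, a sharp fall in laser Doppler flow is a useful substitute.

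Some spread will remain. Set inclusion criteria beforehand, randomize after perforation where possible and report early deaths. If it still hides treatment effects, prechiasmatic injection of a fixed blood volume is more reproducible, though it omits the arterial injury.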